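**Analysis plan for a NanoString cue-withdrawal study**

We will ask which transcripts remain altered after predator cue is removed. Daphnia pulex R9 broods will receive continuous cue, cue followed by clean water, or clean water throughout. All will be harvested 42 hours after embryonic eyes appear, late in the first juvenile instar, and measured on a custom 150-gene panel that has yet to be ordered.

R9 broods at this age split into two expression groups, plausibly by molt phase, so imbalance between arms could mimic persistence on any instrument. We will assay broods separately, include the premolt markers kkv and nvd1, and color a principal component plot by markers and arm.

If the markers separate arms completely, we will first try timing molts in spare broods. If they track groups shared across arms, we will try a within-group comparison adjusted for the markers. Its benefit is uncertain, so unadjusted estimates will accompany every adjusted one.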